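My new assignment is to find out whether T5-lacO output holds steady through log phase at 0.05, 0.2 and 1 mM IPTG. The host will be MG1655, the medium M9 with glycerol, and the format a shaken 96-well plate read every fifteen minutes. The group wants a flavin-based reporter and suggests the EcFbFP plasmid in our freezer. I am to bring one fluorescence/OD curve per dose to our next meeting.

If I use that plasmid, I should expect downward curves. EcFbFP loses fluorescence/OD throughout exponential growth in this system, more on glycerol than glucose, although YFP from the same promoter barely changes. I would be presenting a reporter's behavior as a promoter switching off.

Can I rescue it? An LVA tag won't correct it, and PpFbFP declines too. A normal growth curve would be no reassurance, since EcFbFP drifts even when the cells grow well. iLOV removes the decline and follows YFP over a wide IPTG range, so cloning iLOV comes first.

I also need YFP behind the same promoter in the same vector and host, plus nonexpressing MG1655. All three strains will share one well-aerated plate, in triplicate at each dose. I'll read iLOV with excitation at 450 nm and emission at 495 nm. For each channel, I'll subtract the nonexpressing strain's fluorescence/OD, then overlay the trends from OD 0.4 to 0.8.

Any dose at which iLOV and YFP part ways gets an mRNA measurement. Wherever they agree, I'll take the iLOV curve to the meeting as my answer.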